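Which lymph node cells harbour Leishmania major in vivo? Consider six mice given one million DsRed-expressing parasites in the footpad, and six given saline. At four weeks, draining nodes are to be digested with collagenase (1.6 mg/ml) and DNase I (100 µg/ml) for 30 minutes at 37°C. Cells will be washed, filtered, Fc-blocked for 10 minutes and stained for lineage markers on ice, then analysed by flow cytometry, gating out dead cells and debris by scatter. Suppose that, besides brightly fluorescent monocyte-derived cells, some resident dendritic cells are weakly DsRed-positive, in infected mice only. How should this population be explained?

The signal tells you that these cells carried DsRed when they reached the cytometer, so consider when they could have acquired it. Disrupting an infected node ruptures some heavily loaded cells, releasing amastigotes and fluorescent fragments. You then mix those with dendritic cells for 30 minutes at 37°C, which is ample for binding and phagocytosis. Later washing, Fc block and ice won't undo that, and saline nodes can't reveal it because they contain no parasites.

Little transfer is needed. As a rough illustration, freeing a tenth of 100,000 parasites gives 10,000 particles, and capture of just 1% by resident dendritic cells gives around a hundred positive cells. A cell with one amastigote or fragment would look dim beside a monocyte-derived cell holding several, so this could account for your whole population.

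The cells could also have taken up parasite material in the mouse without being infected, since DsRed fluorescence can outlast the parasite. Inflammation-related autofluorescence, including from dying cells that scatter gating misses, is a lesser concern that a viability dye and a non-fluorescent infection would address.

I would treat pickup during processing as the working explanation to exclude, and would not report these cells as hosts in vivo. This design can't settle their origin. Combine an infected CD45.2 node with a CD45.1 node, either uninfected or preferably infected with non-fluorescent parasites, before mincing and digestion. Any DsRed in the CD45.1 dendritic cells was acquired in the tube. Similar frequencies and intensities in both resident populations would indicate an artefact, while a clear excess in CD45.2 cells would support uptake in the mouse. To claim infection, you would then need intact parasites inside these cells in nodes fixed before disruption, ideally backed by parasite outgrowth from sorted cells.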